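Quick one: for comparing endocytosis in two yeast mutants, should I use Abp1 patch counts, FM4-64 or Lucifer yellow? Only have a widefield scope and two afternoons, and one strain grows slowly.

Use FM4-64, which works well on widefield and shows internalization directly. Abp1 patch counts can rise when endocytosis stalls, and Lucifer yellow needs longer incubations and depends on vacuole morphology.

Label log-phase cells with 20 µM dye on ice for 15 to 30 minutes, wash cold, and chase in warm medium for 0, 5, 15 and 30 minutes. Stop samples in ice-cold buffer with 10 mM each of sodium azide and sodium fluoride. Measure internal fluorescence as a fraction of the total in about 50 cells per time point, alongside wild type.

Start the slow strain earlier so that all cultures reach an OD600 near 0.5 together, and use the second afternoon for a repeat.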